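A mouse fresh from its shipping box may already carry Staphylococcus aureus of the same sequence type as the strain it is about to receive. Routine typing cannot separate the two, so residents are recorded as successful newcomers.

In cultures of rat fat cells being reprogrammed into myelin-forming cells, several standard markers of success are present from the start, and another, O4, appears after incomplete conversion. In each case, a category is overfilled because its membership test also admits others.

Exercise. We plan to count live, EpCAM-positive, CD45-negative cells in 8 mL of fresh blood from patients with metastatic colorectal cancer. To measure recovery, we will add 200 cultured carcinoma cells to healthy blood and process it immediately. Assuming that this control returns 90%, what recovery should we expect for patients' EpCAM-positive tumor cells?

Solution. The plan has a one-marker membership test, which will sweep in any other cells that pass it. The overfilled category is now the leukocytes, and the intruders are tumor cells carrying CD45, possibly from leukocyte vesicles. Because that category is discarded, expect recovery below 90%, by an amount that varies between patients. Freshly added cultured cells lack CD45 and cannot reveal the loss.

Replace the CD45 exclusion with a lineage channel containing CD3, CD14, CD16, CD19, CD20 and CD56. Record CD45 only to divide the EpCAM-positive cells, retaining both groups. Add a control of tumor cells grown for about 16 hours across a permeable insert from leukocytes, confirming that they gain CD45 and stay lineage-negative. Patients' tumor cells may also carry CD3, CD14 or CD16, so hold lineage-positive, EpCAM-positive events apart until imaging, ideally with copy-number profiling, shows which to count.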